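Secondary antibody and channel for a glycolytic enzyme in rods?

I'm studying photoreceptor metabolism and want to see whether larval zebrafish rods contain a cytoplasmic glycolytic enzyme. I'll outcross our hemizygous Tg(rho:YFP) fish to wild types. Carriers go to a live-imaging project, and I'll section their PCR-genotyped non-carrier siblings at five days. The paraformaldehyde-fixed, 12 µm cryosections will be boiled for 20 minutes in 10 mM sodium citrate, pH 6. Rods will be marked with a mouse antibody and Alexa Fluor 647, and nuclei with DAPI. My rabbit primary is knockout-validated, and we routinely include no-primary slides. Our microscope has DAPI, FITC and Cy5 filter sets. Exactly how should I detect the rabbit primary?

With DAPI assigned to nuclei and Cy5 to the rod marker, only the FITC set remains, so the issue is whether anything else in these rods would appear there. YFP would pass through those filters and mimic a cytoplasmic enzyme in precisely the cells of interest. However, the sectioned larvae are PCR-genotyped non-carriers from a hemizygous outcross. They have no transgene, and a rod-specific promoter gives no plausible route to maternally supplied YFP in five-day rods. Whether boiling in citrate fully quenches YFP is therefore irrelevant.

Autofluorescence deserves a look, because aldehyde-fixed photoreceptors, particularly their outer segments, can glow in the green channel. The routine no-primary slides will show how much of this there is and where it lies, along with any nonspecific secondary binding. Nothing stated suggests that the enzyme is scarce enough to justify giving it the far-red channel and moving the rod marker.

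False overlap from the rod stain is also unlikely. Alexa Fluor 647 is spectrally far removed from the FITC set, and a standard secondary for double labelling is adsorbed against mouse IgG. Knockout validation addresses the specificity of the rabbit primary. Finally, retrieval takes place before the antibodies are applied, so it puts no constraint on the fluorophore, and a bright, photostable green dye is the natural choice.

Detect the rabbit primary with highly cross-adsorbed goat anti-rabbit IgG conjugated to Alexa Fluor 488, at 1:500 in blocking buffer for one to two hours at room temperature, alongside the anti-mouse Alexa Fluor 647. Wash, mount and image through the FITC set. I am confident that this standard arrangement suits the design as described.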